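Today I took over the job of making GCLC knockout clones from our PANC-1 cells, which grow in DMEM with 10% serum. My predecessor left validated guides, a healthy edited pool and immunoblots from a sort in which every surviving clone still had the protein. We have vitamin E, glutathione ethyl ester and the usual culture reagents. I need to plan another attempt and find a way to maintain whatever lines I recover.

I will clone in 3 mM plain reduced glutathione plus 100 µM β-mercaptoethanol. Both matter, because glutathione alone can carry cells for about four days yet gives almost no colonies.

Vitamin E is tempting because GPX4 uses glutathione, but these knockouts die largely by apoptosis, so ferroptosis protection misses the main problem. I cannot assume that the ester will refill their glutathione either. The healthy pool tells me little, since wild-type cells partly support their edited neighbours.

1. For 100 mL of medium, I will freshly dissolve 92 mg of glutathione in water and add it with 182 µL of 55 mM β-mercaptoethanol, a 1:550 dilution.
2. I will keep both present through sorting, expansion and routine culture. Starting at transfection and refreshing every two to three days seem sensible, although those precautions are untested.
3. I will save small, late colonies, because even supplemented knockouts grow poorly.
4. I will confirm clones by sequencing and immunoblotting. Intracellular glutathione should stay depleted, so a low reading will not mean that the medium has failed.
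5. Before adopting another medium, I will seed 1,000–3,000 knockout cells per 60 mm dish and compare colonies against the combination at days 10 and 17.

The evidence rests on two lines, and other labs report mixed results, so I need to check how mine dies. I will withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours, comparing no addition, the combination, 10 µM vitamin E and 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. I expect full survival with the combination, partial rescue with the caspase inhibitor and none with vitamin E. If lipid peroxides rise and vitamin E rescues, I will add ferroptosis protection.

These doses are not proven optima, and whether β-mercaptoethanol alone would suffice is unknown. I will not reuse this recipe for GPX4 or xCT knockouts, which do die by ferroptosis.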